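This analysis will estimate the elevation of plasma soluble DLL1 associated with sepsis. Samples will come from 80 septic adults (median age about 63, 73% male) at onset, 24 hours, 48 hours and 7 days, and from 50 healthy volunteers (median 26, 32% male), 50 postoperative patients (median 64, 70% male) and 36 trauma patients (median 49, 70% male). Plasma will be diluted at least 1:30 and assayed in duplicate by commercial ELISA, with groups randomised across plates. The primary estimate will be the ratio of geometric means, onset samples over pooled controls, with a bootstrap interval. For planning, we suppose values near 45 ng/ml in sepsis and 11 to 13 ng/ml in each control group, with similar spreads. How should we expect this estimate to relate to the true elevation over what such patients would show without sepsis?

Your ELISA responds to immunoreactive DLL1 whatever raised it, so the first concern is that your healthy volunteers are much younger and more often female than your patients. If age or sex drove the difference and sepsis did nothing, though, the postoperative group, which closely matches on both, should also sit near 45 ng/ml. You expect 11 to 13 in every control group, which leaves little room for effects of demographics or tissue injury. Even with the healthy group at 11 and the others at 13, the pooled geometric mean would be about 12.2. That gives a ratio of 3.7 against 3.5 with postoperative controls alone, an inflation of only about 6%.

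Septic plasma could also interfere with the assay differently from control plasma. However, dilution of at least 1:30 greatly weakens matrix effects, and randomising across plates prevents plate differences from tracking the groups. Interference is very unlikely to produce a substantial part of a nearly fourfold difference.

On your planning values, expect a ratio of roughly 3.5 to 4.1 that closely approximates the true elevation, with any demographic bias amounting to a few percent. Pooling is reasonable, and you can report the postoperative-only ratio alongside it to show that the result does not depend on the young volunteers.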